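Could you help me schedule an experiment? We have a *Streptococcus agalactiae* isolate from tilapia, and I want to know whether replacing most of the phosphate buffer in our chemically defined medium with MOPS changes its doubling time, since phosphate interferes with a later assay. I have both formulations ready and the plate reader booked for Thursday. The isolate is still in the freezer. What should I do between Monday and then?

Most people would spend those nights passaging the isolate in each formulation. However, defined medium can enrich mutants of the fatty acid synthesis repressor FabT in just one to three overnights. You could end up comparing different genotypes and blaming the buffer.

Streak on Todd Hewitt agar on Tuesday, and put three colonies into separate Todd Hewitt broths on Wednesday evening. On Thursday, dilute into fresh broth, grow to about OD600 0.4 and reserve pellets. Wash twice in sugar-free defined medium, then split each culture between the formulations at 0.05, with sugarless controls. Take your log-linear slopes after the first doubling or two, treating lag as its own result.

On Friday, send *fabT* amplicons from the reserved pellets and whole endpoint cultures for Sanger sequencing. Double peaks or overlapping reads signal a mixture, though any variant below roughly 15–20% may be invisible.

This behavior is documented for just one strain background and medium, so yours may differ. To find out, sequence triplicates after passages one and three in Todd Hewitt and each formulation. If they stay wild type, defined-medium starters are reasonable in future.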